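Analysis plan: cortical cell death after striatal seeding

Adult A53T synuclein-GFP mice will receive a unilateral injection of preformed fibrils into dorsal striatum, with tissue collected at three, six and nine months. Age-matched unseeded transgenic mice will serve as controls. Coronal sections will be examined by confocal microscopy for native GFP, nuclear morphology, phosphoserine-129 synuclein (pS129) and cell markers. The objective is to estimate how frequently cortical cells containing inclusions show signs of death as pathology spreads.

Primary endpoint. For each mouse, we will divide the number of pyknotic inclusion-bearing cells by the total number of inclusion-bearing cells, with inclusions defined solely by GFP morphology. Staining for pS129 will be recorded later as an attribute. The conventional dual-signal definition is unsuitable because the small pS129-negative population is often pyknotic, and excluding it biases death downward. It would also omit most microglia-associated inclusions, which may be engulfed debris.

Pilot. We will first check cortical burden and host identity, since spread from striatum can take months.

Acquisition. Excitation will be 405 nm for DAPI, 488 nm for GFP, 561 nm for the cell marker and 640 nm for pS129. Consecutive sections will receive GFAP, NeuN or Iba1.

Detection. An analyst without access to the pS129 channel will select fields and mark intense, compact or flame-shaped GFP. Nuclear clearing will count as supporting evidence, and roundness will not be required. Size and intensity limits will be fixed on controls to eliminate even somatic fluorescence and presynaptic puncta.

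Classification. Each somatic inclusion will be assigned a nucleus within the image volume. Pyknosis, pS129 and cell type will then be rated in independent passes. Cells without marker staining will remain in the dataset.

Reporting. The endpoint will be presented overall, by pS129 status and by host type. Astrocytes can carry most late inclusions and survive far longer than affected neurons, so a low pooled value will not be interpreted as neuronal sparing.

Validation. Giving priority to pS129-negative objects, we will exclude autofluorescence with anti-GFP in a different channel, assess aggregation with X-34, and corroborate death with cleaved caspase-3. X-34 will be applied to dedicated sections because its signal overlaps DAPI.

Limitations. Expectations derive from a single high-expressing line, and the relationship between absent pS129 and pyknosis has no established size or mechanism. We will therefore report the negative fraction and both pyknosis rates at every time point.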